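Does a sharp band prove that a molecule existed in the cell? A protein threaded repeatedly through a membrane can aggregate during warm extraction in the detergent SDS. The aggregate runs just above the predicted size and resembles a sugar-modified version. Preparing a specimen can thus add to the variety seen in it.

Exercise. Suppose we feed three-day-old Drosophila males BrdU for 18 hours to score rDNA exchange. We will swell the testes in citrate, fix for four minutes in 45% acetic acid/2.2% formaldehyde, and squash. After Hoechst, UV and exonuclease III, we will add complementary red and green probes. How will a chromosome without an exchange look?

Solution. As with the protein, a severe treatment comes before detection and may contribute forms of its own. Acid fixation corresponds to warm extraction, and wrongly exposed DNA to the aggregate. Ideally, only BrdU-containing strands are digested, leaving one red sister and one green. But acid probably nicks either strand, so expect some color on the wrong sister, resembling an exchange.

Keeping fixation brief is no protection, since four minutes in 45% acid can give signal without any BrdU. Use 13% acetic acid/4% formaldehyde for 4–5 minutes instead. Before scoring, put testes from males fed no BrdU through the same steps. They should show essentially neither color, and if they do light up, test less acid.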